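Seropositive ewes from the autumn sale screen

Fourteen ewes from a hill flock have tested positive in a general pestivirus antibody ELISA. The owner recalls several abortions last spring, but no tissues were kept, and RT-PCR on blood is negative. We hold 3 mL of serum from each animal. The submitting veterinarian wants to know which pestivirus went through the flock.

1. Set up comparative neutralization with both genotypes 1 and 2 of classical swine fever virus (CSFV) from the outset, through an authorized laboratory. Use Alfort/187 for genotype 1, and Diepholz and Catalonia01 for genotype 2. Ewes infected with a CSFV-related ovine pestivirus can neutralize genotype 1 less well than border disease virus (BDV), so Alfort/187 alone invites a false BDV diagnosis.
2. Cover the alternatives with bovine viral diarrhea viruses (BVDV) 1 and 2, two BDV strains including a local one, and the ovine virus if obtainable.
3. Titrate in parallel to endpoint, because titers can reach tens of thousands.
4. Keep each species' highest titer, since averaging hides the signal. Divide the leader by the runner-up, requiring at least four and agreement across ewes.
5. If genotype 2 exceeds BDV and BVDV at least fourfold, suspect a CSFV-related virus and contact the veterinary authority, which must exclude CSFV itself. Report probable BDV only if it also outranks genotype 2.
6. Sequence any viral RNA from next season's placentas, because this pattern rests on limited evidence and its specificity is unknown.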